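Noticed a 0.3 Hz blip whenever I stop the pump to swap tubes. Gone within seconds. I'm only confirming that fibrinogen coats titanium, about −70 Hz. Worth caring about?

No. A 0.3 Hz blip is about 0.4% of your signal, and it disappears by itself. Stopping the pump briefly changes the pressure on the crystal, which nudges its frequency. A shift of about −70 Hz is reasonable for adsorbed fibrinogen, and if most of it remains after a buffer rinse, you have confirmed the coating.

Carry on stopping the pump for swaps, since that keeps air out of the line. Note the swap times, and read your shift between flat stretches of buffer before adsorption and after rinsing. You would only need to investigate if a swap left a lasting step of several hertz, which usually means a bubble.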